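Dear student,

A hasty reader, seeing four attracting points fitted to people's memories of dot positions, would conclude that memory has four favourite places. But the analyst chose that number. Extra or elongated regions were squeezed into those points, displacing them.

Something similar happens when two fluorescent colours are used to count the viral genomes starting replication in a plant cell. The colours can contribute unequally, for unknown reasons. Insist on equal shares, and scarce two-colour cells imply too few genomes. Each time, an untested choice comes back disguised as a measurement. Now to your plan.

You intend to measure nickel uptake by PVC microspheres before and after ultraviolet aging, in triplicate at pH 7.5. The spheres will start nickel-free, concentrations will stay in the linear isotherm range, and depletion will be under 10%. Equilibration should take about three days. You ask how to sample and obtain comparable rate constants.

Your untested choice could easily be a single exponential through zero, corresponding to the four points or the equal shares. It leaves no room for the surge that often occurs as diffusion layers grow within the plastic. The rate constant k takes up the slack, rising as much as tenfold while the curve looks respectable. Aging can change that bias, so a real decrease might appear as an increase.

As with the colour shares, estimate the doubtful part. Sample densely from the first minutes, and continue to the plateau. Fit q = qe − (qe − q0)exp(−kt) with q0 free. Omit (0,0) despite your clean spheres, because q0 represents rapid early uptake. Next, fit an explicit transient model from several starting values, preferring it if it reproducibly cures the early misfit. If the surge ends before your first sample, compare the free-intercept constants instead.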